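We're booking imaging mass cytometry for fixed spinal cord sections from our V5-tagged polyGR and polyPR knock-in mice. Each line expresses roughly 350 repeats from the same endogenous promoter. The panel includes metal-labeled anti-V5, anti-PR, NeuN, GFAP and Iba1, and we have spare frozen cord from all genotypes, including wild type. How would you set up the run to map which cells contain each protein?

An antibody image records only the epitope that is accessible in fixed tissue, whether the label is a metal or a dye. Long polyPR expressed at endogenous levels can give no signal with either tag or repeat antibodies while identically tagged polyGR stains well. Your two channels could therefore go blank together in mice that make the protein.

Start with the frozen cord. Compare the lines by RT-qPCR, amplifying a shared, repeat-free stretch from an upstream exon junction to the tag. Homogenize another piece in RIPA containing 2% SDS, sonicate it, and clear it at 13,000g for 20 minutes at room temperature. Measure polyPR by electrochemiluminescence sandwich immunoassay against wild-type and polyGR extracts. This is your test of protein expression.

Then pilot both antibodies before paying for the full run, using polyGR cord as the V5 positive control. The evidence comes from limited conventional staining, so check your platform directly.

Map only signal above wild type. If polyPR appears in lysate alone, report it as expressed with unknown distribution. The polyGR map cannot stand in for it.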